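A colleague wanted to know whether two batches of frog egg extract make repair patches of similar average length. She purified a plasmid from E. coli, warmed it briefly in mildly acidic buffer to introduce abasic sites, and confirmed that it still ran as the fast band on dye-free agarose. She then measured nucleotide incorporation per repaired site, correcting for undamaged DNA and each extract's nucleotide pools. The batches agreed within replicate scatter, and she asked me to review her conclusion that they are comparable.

Her conclusion stands. I would worry if she had sealed a lesion oligonucleotide into the plasmid with ligase, because that produces relaxed circles, on which egg extract seldom makes patches beyond two nucleotides. Two batches could then agree simply because their longer patches were hidden. Her plasmid came supercoiled from bacteria, and the gel shows that it stayed that way after damage. No gyrase step is needed. She should report the corrected nucleotides incorporated per repaired site for each batch, state the substrate and protein concentration, and carry on.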